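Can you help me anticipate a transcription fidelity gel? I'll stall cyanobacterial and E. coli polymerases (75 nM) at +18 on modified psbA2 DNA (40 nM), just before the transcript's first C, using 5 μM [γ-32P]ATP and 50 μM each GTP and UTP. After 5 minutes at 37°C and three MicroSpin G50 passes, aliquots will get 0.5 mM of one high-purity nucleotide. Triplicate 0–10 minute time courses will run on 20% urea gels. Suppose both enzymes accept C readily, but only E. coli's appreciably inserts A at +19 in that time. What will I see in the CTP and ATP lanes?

Only the 5′ end is labelled, so extension moves signal upward from the 18-mer. Leftover starting nucleotides could confuse this if enough survived, but three G50 passes, each removing roughly 95% or more, leave low nanomolar levels at most. None matches +19, and misincorporation at those concentrations is negligible beside that from 0.5 mM ATP.

With CTP, both enzymes will convert most of the 18-mer to a 19-mer by the earliest sampled times, going further if the next base is also C. With ATP, E. coli's will gradually build up a 19-mer (longer if A is encoded next) as its 18-mer fades, while the cyanobacterial RNA will remain essentially unextended at ten minutes.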